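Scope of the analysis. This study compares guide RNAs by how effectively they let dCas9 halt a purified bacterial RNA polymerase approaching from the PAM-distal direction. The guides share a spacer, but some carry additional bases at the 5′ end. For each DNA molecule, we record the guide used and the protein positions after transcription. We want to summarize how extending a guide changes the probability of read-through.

Each read-through event after a collision arises when polymerase rezips the DNA bubble and strips the guide away, starting at its 5′ end. An unpaired extension makes this easier, probably by starting RNA–DNA separation, whereas one that pairs with the displaced strand bridges the bubble and resists it. Pooling extended guides, or fitting length alone, would mix opposite effects. We will classify guides as unmodified, unpaired or bridging, then compare each extended guide with the unmodified one. Support for the unpaired effect is sparse, so we will estimate each tail separately.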